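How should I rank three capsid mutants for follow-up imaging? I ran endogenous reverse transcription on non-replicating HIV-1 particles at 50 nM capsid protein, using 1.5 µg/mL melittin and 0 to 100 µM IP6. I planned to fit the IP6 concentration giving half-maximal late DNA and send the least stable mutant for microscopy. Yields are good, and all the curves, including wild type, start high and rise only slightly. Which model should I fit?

Best answer: Hold off on fitting, because your wild type barely needs IP6. Melittin can admit nucleotides at doses too low to make synthesis depend on IP6. At your input, this can happen below about 2.5 µg/mL, possibly because leftover membrane supports the core. A fragile mutant could then look stable under any model.

Run wild type at 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6, for 16 hours at 37°C. Include a no-melittin control and a no-dNTP control, which reveals plasmid carryover. Measure early and late DNA, then divide late copies with IP6 by late copies without it. A denominator at background makes that ratio a lower bound.

Pick a dose where the ratio has plateaued high and supplemented yield is still strong, probably near 10 µg/mL. Repeat all four IP6 curves there at matched input, and rank from those.

The threshold rests on one laboratory's qualitative evidence and may move with melittin lot or contaminating lipid, so let your titration decide.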